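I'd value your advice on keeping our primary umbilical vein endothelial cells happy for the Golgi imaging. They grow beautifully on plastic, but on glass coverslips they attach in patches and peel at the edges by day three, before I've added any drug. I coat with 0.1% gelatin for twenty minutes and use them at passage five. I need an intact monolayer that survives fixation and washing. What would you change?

I'd change the coating first, because plain gelatin holds poorly to glass and tends to lift as the monolayer tightens. Clean the coverslips in 1 M HCl for a few hours, rinse thoroughly in water and sterilize in ethanol. Then coat with fibronectin at 10 µg/mL in PBS for an hour at 37 °C, and seed without letting it dry.

Passage five is usually fine. Seed about 40,000 to 50,000 cells per square centimeter and aim to fix at around 48 hours, before they become overcrowded. Press each coverslip down so it cannot float, and let the plate sit for 15 minutes before moving it so the cells settle evenly.

If you need longer cultures, crosslinked gelatin holds better. Coat with 0.5 to 1% gelatin for an hour, treat with 0.5% glutaraldehyde for 15 minutes, quench with 100 mM glycine for 30 minutes and wash extensively. It can add autofluorescence, so check a blank. Comparing both coatings in one plate will settle the choice, and tissue-culture-treated polymer imaging slides are a good fallback if both peel.

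Fix with prewarmed 4% formaldehyde for 10 to 15 minutes, and use PBS containing calcium and magnesium for any rinse beforehand, since junctions loosen without them. Pipette down the well wall and aspirate by hand, always leaving the cells wet.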